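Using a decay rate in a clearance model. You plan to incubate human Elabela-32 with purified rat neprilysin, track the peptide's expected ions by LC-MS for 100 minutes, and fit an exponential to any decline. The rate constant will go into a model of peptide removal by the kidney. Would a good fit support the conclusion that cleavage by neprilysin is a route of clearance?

No. Elabela-32 oxidizes during this incubation without detectable cleavage. The heavier, intact molecules leave the monitored window, so even a convincing decline can put a spurious cleavage rate into your model.

Locate the oxidized ions and any fragments in full scans. At every time point, add the oxidized and unmodified full-length areas, divide by an internal standard, and compare with the starting value. Provided the forms respond similarly per mole, this measures uncleaved peptide. Give the model a neprilysin cleavage term only if that total declines while fragments accumulate.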